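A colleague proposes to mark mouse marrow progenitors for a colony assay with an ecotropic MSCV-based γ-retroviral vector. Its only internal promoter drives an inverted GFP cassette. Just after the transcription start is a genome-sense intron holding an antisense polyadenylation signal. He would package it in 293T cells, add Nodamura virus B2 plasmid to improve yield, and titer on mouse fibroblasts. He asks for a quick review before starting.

I would change the plasmid mix. The intron, designed to stop the opposing transcript, and B2, which suppresses RNA interference, each help inverted cassettes separately. Yet in the ecotropic Q vector made in 293T cells, adding B2 to an inverted EF-1α cassette with this intron lowers titer. The intron alone also beats B2 alone in both Q and the related vector RMS. The penalty isn't established for his backbone, but if it carries over, he would get fewer marked colonies per mL of stock. He should keep the intron and start without B2.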